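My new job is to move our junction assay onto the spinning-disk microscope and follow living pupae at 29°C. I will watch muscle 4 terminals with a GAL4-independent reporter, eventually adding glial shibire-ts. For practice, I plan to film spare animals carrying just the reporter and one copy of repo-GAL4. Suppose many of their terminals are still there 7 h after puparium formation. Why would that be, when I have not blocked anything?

It would fit what this driver does. With repo-GAL4 and no effector, half or more of muscle 4 junctions remain at that hour and temperature, while UAS-shibire-ts alone gives nearly normal dismantling. Changing microscopes does not change the animal.

The mechanism is an open question. I can imagine a sluggish developmental clock, or something in the stock that hampers dismantling, but both are guesses nobody has tested.

What I must avoid is filming only shibire pupae and undriven controls, since most of the contrast could come from the driver. My first real session needs driver × background offspring too, all with the same reporter, 18°C rearing, mounting and illumination. I will score coded movies from several animals per group.

If the driver leaves hardly any room for further arrest, I will film through head eversion and log it along with gas bubble formation. If aligning by stage erases the driver's excess, I will align every genotype that way. In any case, I will show both controls and claim for shibire only what exceeds the driver-only movies.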